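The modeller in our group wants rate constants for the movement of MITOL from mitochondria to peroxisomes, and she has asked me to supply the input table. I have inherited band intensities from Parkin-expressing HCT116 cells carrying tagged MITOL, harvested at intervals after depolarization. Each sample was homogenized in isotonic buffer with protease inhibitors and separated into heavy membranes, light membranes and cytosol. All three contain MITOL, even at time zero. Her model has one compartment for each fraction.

A quick fit would treat all the soluble MITOL as protein in transit, and could invent a cytosolic intermediate while understating the mitochondrial starting pool. The rates would inherit those errors. Overexpressed, tagged MITOL can detach substantially during fractionation, despite its four membrane spans. Subtracting the time-zero band will not repair the table, because I cannot assume that the loss stays constant.

I need fresh samples, prepared to limit release. The extracting ATPase p97/VCP may remain active in lysates regardless of protease inhibitors, so I will add its inhibitor NMS-873 to the homogenization buffer, beginning at 10 µM. It must not go onto the cultures, where it would block the very transfer we are modelling. Every time point also gets a matched vehicle lysis.

Working fast on ice, I will discard nuclei, take a 3,000 × g pellet, and spin what remains at 100,000 × g, keeping both pellet and supernatant. I will load these three fractions and the input by equal cell equivalents and probe for MITOL, TOM20, PMP70 and LDH. The light pellet should have peroxisomal PMP70 with hardly any TOM20.

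Calling the MITOL signals H for heavy, L for light and C for supernatant, I will check H + L + C against the input. Then I will tabulate release as C/(H + L + C) and, separately, the peroxisome-rich share as L/(H + L). The modeller needs to know that the latter excludes soluble protein and that H contains peroxisomes too. These are not pure compartments.

If release falls with NMS-873, it probably occurred at least partly in the tube. If it holds steady, I will vary the dose and test for growth of C as homogenates wait. These checks matter because p97's role after lysis is a hypothesis, and the drug has not been shown to help independently of the spins. Tidy markers only show that the markers stayed put.

We should fit a cytosolic pool only if intact-cell imaging, ideally of endogenously tagged MITOL, supports one.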